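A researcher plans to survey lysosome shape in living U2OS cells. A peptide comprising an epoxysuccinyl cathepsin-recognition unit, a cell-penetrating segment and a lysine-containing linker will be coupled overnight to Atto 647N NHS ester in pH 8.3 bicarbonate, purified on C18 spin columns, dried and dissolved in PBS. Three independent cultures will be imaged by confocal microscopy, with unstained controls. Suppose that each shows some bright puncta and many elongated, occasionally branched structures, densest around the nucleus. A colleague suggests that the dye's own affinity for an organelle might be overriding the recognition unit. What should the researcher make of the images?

The microscope follows Atto 647N wherever it goes. Coupling attaches this lipophilic cation to the peptide, while excess ester mostly hydrolyses. Both products stick to C18 and can elute together, so free dye may survive purification and reach the cells.

Conjugate that is endocytosed can reach lysosomes and react with cathepsins, giving puncta. Conjugate delivered to the cytosol instead encounters mitochondria, whose membrane potential can concentrate permeant cations by roughly a hundredfold or more. The epoxysuccinyl unit only traps probe after meeting a cathepsin, so it cannot prevent that diversion. Unstained controls exclude only autofluorescence.

Lysosomes can form tubules, but in U2OS cells they are mostly punctate. Numerous elongated, branching, perinuclear structures fit mitochondria much better.

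The colleague is probably right: the elongated structures are most likely mitochondria labelled through the dye, and should not be scored as lysosomes. The puncta may be lysosomes, but need confirmation. The researcher should co-stain with MitoTracker Green and, separately, a lysosomal marker, then compare HPLC-purified conjugate with hydrolysed dye alone to distinguish misdirected probe from carryover. For the survey, the probe should be remade with a more hydrophilic dye, such as Atto 488 or Alexa Fluor 647, and validated against LAMP1.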